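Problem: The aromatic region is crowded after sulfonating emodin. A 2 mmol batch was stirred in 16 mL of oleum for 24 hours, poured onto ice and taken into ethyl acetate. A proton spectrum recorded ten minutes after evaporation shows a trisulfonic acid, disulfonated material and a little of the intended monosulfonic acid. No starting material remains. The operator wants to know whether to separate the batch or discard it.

The telling detail is the ten minutes. That spectrum caught a mixture that is still losing sulfonic acid groups now that the oleum is gone. Keep the whole batch, leave it unneutralized, and stir it in acetonitrile/hexane at room temperature. Within about three hours, both the tri- and disulfonated compounds should give way to a single monosulfonic acid, so separating now would throw away future product. Repeat the NMR at one and three hours with an internal standard, covering both liquids and any solid. Run the column when the polysulfonated signals are absent.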